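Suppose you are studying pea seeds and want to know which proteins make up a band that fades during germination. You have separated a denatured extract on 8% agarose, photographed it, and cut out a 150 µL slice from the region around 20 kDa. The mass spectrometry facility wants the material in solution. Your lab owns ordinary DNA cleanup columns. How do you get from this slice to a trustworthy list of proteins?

A band like this is a mixture of unfolded proteins that migrated together and now sit in a polysaccharide mesh. The instrument can only identify those that reach the sample tube, so your list depends on the extraction.

You might treat the slice like DNA, see almost nothing in the flow-through, and assume all is well. But binding is only half of the journey. The larger loss appears to be protein that never comes off the silica. One explanation, which is inferred and unproven, is that oxidation during heating links it into aggregates. So remember the order: reduce first, then melt. A thiol added only to the elution buffer leaves recovery poor.

Here is the procedure. To your slice, add 1.5 mL of 7.5 M sodium iodide and 0.6 mL of 3.75 M sodium chloride. You now have 5 M and 1 M, which favors binding. Divide the gel percentage by fifteen to get the final agarose, here about 0.53%. Around 0.6% is good, and above 0.8% recovery suffers.

Now add about 23 mg of fresh DTT, making 1%. Take the pH to just under 5, which gives proteins below about 25 kDa a little help. Only then heat, and stop when the gel has dissolved. Spin it through the column a portion at a time.

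Rinse with absolute ethanol, as water or 70% ethanol would wash your sample away. Elute with 0.1% SDS in 20 mM Tris, pH 8, and tell the facility that the detergent needs removing. An SDS-free but somewhat weaker eluent is 7 M urea, 2 M thiourea, 4% CHAPS and 2% DTT at pH 8.5, which also needs cleanup.

Because this method rests on limited evidence, rehearse with a known load, with and without DTT. Compare equal shares of input, desalted flow-through, rinse and eluate on SDS-PAGE against an input dilution series. Finally, when you read your list, remember that recovery slightly favors small and acidic proteins.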